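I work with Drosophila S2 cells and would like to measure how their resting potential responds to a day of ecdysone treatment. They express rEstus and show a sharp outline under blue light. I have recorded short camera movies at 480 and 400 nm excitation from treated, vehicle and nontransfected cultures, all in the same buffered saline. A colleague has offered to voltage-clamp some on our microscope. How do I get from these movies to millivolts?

A cell that looks hollow at 480 nm can still hold sensor that is bright at 400 nm. The likely cause is acidity in endosomes and Golgi, which favors the neutral chromophore. These compartments do not sense plasma membrane voltage, so averaging over the cell lowers F480/F400 and creates a false depolarization. An extra fifth in F400 can cost around 15 mV. The amount varies among cells, and your hormone might change it too. Nontransfected cultures have no sensor to subtract, so you must exclude this light by location.

1. Leave out about the first second of illumination, during which the sensor photoswitches.
2. Follow each cell's perimeter at 480 nm with a ribbon no thicker than its bright outline. This step matters most.
3. Copy the ribbon onto the 400 nm frame. Remove parts that contact internal spots or have indistinct membrane labeling.
4. Use exactly those pixels at both wavelengths to get R = (mean F480 − background480)/(mean F400 − background400). Small background errors matter most in the faint 400 nm channel.
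5. Have your colleague clamp S2 cells over a wide voltage range with unchanged optics and saline pH. Draw ribbons the same way and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Curves from different cells should almost overlap.
6. Read out V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], treating the flat ends of the curve as untrustworthy.
7. Add 1 µM gramicidin to one dish. Cells should settle close to 0 mV, and any far above it need another look at 400 nm.

This advice rests on qualitative experience in HEK293T cells, so examine both channels in your fly cells. Also try thicker and thinner ribbons, choosing thinner ones if the interior pulls R down.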